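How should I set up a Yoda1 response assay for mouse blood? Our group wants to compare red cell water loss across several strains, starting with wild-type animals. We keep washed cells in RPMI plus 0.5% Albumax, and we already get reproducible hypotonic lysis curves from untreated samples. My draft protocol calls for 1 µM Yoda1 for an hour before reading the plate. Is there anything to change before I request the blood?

**Accepted answer:** Establish the timing in your medium before choosing an endpoint. Human red cells given that dose dehydrate within half an hour in saline with 2 mM calcium, yet need around 6 hours to show it in RPMI/Albumax. Through about 3 hours they look like controls. If mouse cells behave similarly, a one-hour reading could make every strain seem unresponsive.

RPMI has only 0.42 mM calcium, which probably limits potassium exit through the Gardos channel. Water leaves only once potassium loss outpaces sodium gain. The explanation is unproven and the timing rests on limited human data, so run this pilot:

1. Split blood from about four mice into Yoda1 and vehicle suspensions in your medium at 37 °C.
2. Collect both at 0.5, 3, 6 and 24 hours. The last two samples matter most.
3. In parallel, give 1 µM Yoda1 or vehicle for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.
4. Add 10 µL of each suspension to 250 µL of each hypotonic saline dilution. Wait 5 minutes, spin, and read the supernatants at 415 nm.
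5. Fit four-parameter sigmoids to find C50, the tonicity at half-maximal lysis. For each mouse and time, calculate ΔC50 = C50(Yoda1) − C50(vehicle). Negative values indicate dehydration.
6. Verify late shifts using pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium. The cells should also have lost more potassium than they gained sodium.

A prompt shift in saline alone means that the drug is active and the lag depends on the medium. If neither condition shifts, troubleshoot the stock and assay. Don't set your endpoint from shape changes or calcium signals, which can appear within minutes. Once you have bracketed the onset, add intermediate times and choose the endpoint for your strain comparison.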